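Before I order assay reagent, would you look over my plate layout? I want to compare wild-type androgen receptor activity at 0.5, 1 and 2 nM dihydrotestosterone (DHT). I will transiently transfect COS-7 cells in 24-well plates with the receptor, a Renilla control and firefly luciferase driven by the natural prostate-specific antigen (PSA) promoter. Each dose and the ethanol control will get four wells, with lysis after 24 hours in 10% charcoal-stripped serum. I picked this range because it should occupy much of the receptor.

I would build this experiment around GRE2-TATA-Luc, which drives luciferase from two hormone response elements. In COS-7 cells under your conditions, it is induced about 25-fold by 1 nM DHT. The PSA reporter barely moves at that dose, despite responding strongly at 10 nM, so occupancy is a poor guide to its output. This result varies among labs, so spend your first plate checking it.

1. Transfect twelve wells with each reporter, using equal amounts of receptor and Renilla plasmids.
2. Treat triplicate wells with ethanol or 0.1, 1 or 10 nM DHT for 24 hours, matching the solvent.
3. Divide firefly by Renilla, then divide by the mean ratio for that reporter's ethanol wells. Expect only about twofold from GRE2-TATA-Luc at 0.1 nM.
4. Compare the ethanol signals themselves, since high background can hide a response.

Keep PSA if it responds well across the range you need. If it alone stays flat until 10 nM, use GRE2-TATA-Luc. Should both need 10 nM, verify your DHT stock, after which fresh hormone additions or less serum are the first things to try. Should neither respond, examine transfection and receptor expression.

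"Why would the same receptor need more hormone on one plasmid?" the scientist asks. "Would a different explanation change your advice?"

The promoter is the likeliest explanation, but the plasmid backbones could also play a part. The advice holds either way, because you will test and use each plasmid whole. You would need matched backbones to attribute the difference to the promoter, but your question only requires a construct that responds at your doses. Run the comparison plate, and if it confirms the pattern, measure 0.5, 1 and 2 nM with GRE2-TATA-Luc.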